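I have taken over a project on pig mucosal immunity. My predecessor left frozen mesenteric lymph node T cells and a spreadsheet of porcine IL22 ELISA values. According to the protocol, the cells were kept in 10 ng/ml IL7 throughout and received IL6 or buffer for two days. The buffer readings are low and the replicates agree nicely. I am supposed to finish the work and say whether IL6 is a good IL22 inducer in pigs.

Each supernatant reflects everything the cells were exposed to, including the cytokine added to keep them alive. That means my spreadsheet compares IL6 plus IL7 against IL7. I have no measurement of IL6 alone.

Do the low buffer readings rescue it? They only tell me that IL7 does little unaccompanied. It could still turn a feeble IL6 response into a convincing one, and that gain would survive subtraction. The evidence for such synergy is narrow and comes from mouse lymphoma cells, so I need to find out whether it applies to pigs.

After the thawed cells recover, I will wash them well and make up every reagent in medium lacking IL7. Half the wells will get their usual 10 ng/ml back. Across both halves I will run IL6 at 0, 1, 10 and 50 ng/ml, plus a stimulus known to induce porcine IL22. Four replicates bring that to 40 wells. If recovery is poor, I will sacrifice a dose and protect the IL7-free half, keeping a submaximal dose where amplification has room to show.

I will collect supernatants and count living cells from each well at 24 hours to limit deprivation. An early negative would not settle things, so I will follow up at 48 hours if the cells tolerate it.

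At each dose I need two differences: A is IL6 minus buffer without IL7, and B is the same subtraction with IL7. I was asked about A. If B − A stays positive across animals, the cytokines are more than additive.

Could dying cells fool me? They could, so I will redo both differences per living cell and inspect the deprived positive control. If those cultures are deteriorating, I will shorten the exposure or find the least IL7 that supports them, and call the response conditional on IL7. My report will also say that these cells grew in IL7, whose priming might outlast the washes.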